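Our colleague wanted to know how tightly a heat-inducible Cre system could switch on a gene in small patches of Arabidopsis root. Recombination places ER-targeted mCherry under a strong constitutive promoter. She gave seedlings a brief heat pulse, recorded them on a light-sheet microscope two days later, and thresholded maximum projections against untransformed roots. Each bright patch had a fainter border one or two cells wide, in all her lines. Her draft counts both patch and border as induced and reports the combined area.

A construct encoding ER-targeted mCherry can also yield free mCherry, which is small enough, at about 27 kDa, to travel through plasmodesmata. The faint borders may therefore consist of cells that never recombined, and the reported areas may be too large. Agreement between her lines does not help because they carry the same construct. Her untransformed roots rule out only autofluorescence.

The deciding evidence is where the fluorescence sits inside the border cells, and maximum projections obscure it. I recommend the following before she reports any area.

1. Return to single optical sections through the nuclei of border cells. If the light-sheet data cannot resolve the nuclear outline, reimage on a confocal at high magnification. Expose for the border, even though the patch will saturate.
2. Classify the cells in each tissue layer. An ER pattern is a network with a bright rim around an unlit nucleus. Free protein lights up the nuclear interior and the cytoplasm. A glow that disregards cell outlines is probably scattered or out-of-focus light.
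3. Plot intensity against distance from the patch, using unsaturated measurements. A decline in nuclear and cytoplasmic signal supports movement. A decline without the localization information does not identify its cause.
4. Redraw each patch around the cells with clear ER signal, remembering that daughters inherit protein. List cells with only free signal separately as probable recipients, without claiming that weak expression has been excluded.
5. Test the outline with ER-targeted CFP or a bulky tandem fluorophore in the same induction system. If the border vanishes at comparable sensitivity, it was probably an artifact of the reporter. In situ detection of the transcript would be an independent check.

She should not simply raise the threshold. The amount and reach of the mobile protein have not been established, so no intensity cutoff can substitute for inspecting these cells.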